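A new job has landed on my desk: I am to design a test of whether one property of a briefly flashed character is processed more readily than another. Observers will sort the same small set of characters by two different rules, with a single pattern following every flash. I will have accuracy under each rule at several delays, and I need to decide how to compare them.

Averages could mislead me if the mask hides some characters better. For 1, 3, 7 and 9 under O/T/X, the rule grouping the hard ones typically wins, probably through guessing, though shape may need less information.

I'll check my set using detection trials, half blank. If either rule's groups differ in detectability, I'll fit accuracy = s + (1−s)g across delays, with visibility s per character and guessing g per task, then refit with visibility per task. An AICc over 10 lower for characters means I needn't invoke processing differences. Otherwise I'll call the gap unexplained.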